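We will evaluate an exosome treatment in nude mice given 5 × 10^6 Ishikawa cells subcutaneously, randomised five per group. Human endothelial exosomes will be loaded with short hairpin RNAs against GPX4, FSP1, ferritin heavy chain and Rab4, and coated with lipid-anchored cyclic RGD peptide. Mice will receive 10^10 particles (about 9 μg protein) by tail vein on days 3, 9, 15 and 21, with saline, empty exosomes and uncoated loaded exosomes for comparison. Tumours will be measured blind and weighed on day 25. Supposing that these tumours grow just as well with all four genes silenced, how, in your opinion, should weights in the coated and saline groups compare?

If silencing these four genes costs the tumour nothing, any weight difference has to come from something else in the injection, so I want to compare the amounts delivered with the amounts needed.

Cyclic RGD can inhibit integrins and angiogenesis. At a rough 1,000 to 10,000 peptides per particle, each dose carries about 20 to 200 pmol, or 0.01 to 0.1 μg. Antitumour dosing with free cyclic RGD typically takes hundreds of micrograms or more, given frequently. Multivalent display improves binding, but I would need it to bridge a gap of at least a thousandfold, with particles that largely clear from blood within minutes to hours and are given only every six days. That seems unlikely.

Could the hairpins saturate the silencing machinery? Allowing a generous 100 per particle gives 10^12 molecules per dose. If roughly 1% reaches a tumour of 10^7 to 10^8 cells, each cell receives 100 to 1,000, and only a small percentage escapes the endosomes. That compares with roughly 10^5 Argonaute molecules per cell. Saturation is a concern with strong, sustained hairpin expression, whereas these are small pulses that decay between doses. Even useful knockdown may be difficult at this exposure.

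I also wonder about the vesicles and their RNA acting nonspecifically, since nude mice retain innate immunity and endothelial exosomes can carry growth signals. However, 9 μg of protein and at most tens of nanograms of hairpin, given four times, is a modest stimulus against five million implanted cells. The empty and uncoated groups would help reveal any such effect.

I expect day 25 tumour weights in the coated and saline groups to be about the same, with overlapping values. With five mice per group, the means could easily differ by roughly 20 to 30% in either direction by chance, but I see no likely source of real growth inhibition at this dose.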